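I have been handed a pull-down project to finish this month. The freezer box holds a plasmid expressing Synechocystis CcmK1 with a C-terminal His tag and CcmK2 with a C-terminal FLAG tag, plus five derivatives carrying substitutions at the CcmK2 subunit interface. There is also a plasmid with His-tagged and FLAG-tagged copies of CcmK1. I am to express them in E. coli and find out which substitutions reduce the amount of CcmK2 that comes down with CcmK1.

Do I need to rebuild anything first? I would if this were CcmK3 with CcmK4. A C-terminal tag on CcmK4 gives bands suggestive of proteolysis, and tagging those two at the same end leaves little signal for comparing mutants, so I would use N-terminal His-CcmK4 with C-terminal CcmK3-FLAG. For an unfamiliar pair, I would screen the four arrangements. But my proteins are Synechocystis CcmK1 and CcmK2, for which two C-terminal tags work. I will use the plasmids as they are.

1. I will transform the wild-type pair, the five mutants and the CcmK1-only positive control into the same expression strain. I will also express CcmK2-FLAG without bait to measure background binding to the resin.
2. I will grow them in parallel at 37°C and induce with 0.2 mM IPTG for three to four hours.
3. I will lyse equal amounts of cells, save total and soluble samples, and purify each lysate with the same resin volume and washes.
4. I will check bait recovery on a stained gel, adding an anti-His blot if the two proteins overlap. A mutant that aggregates could take CcmK1 with it, and an eluate without bait would tell me nothing about compatibility.
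5. I will blot inputs and eluates for FLAG, keeping exposures below saturation, and compare each mutant's FLAG per recovered bait with wild type on the same membrane.
6. I will repeat the comparison with independent cultures before ranking anything.

The part that needs most care is separating lost association from lost protein. If a mutant is soluble and the bait is recovered normally, a weaker FLAG band supports reduced association. If the mutant is missing from the soluble fraction, I will report that instead. Either way, I will describe the result as co-purification from E. coli, since I am not measuring assembly into carboxysomes.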